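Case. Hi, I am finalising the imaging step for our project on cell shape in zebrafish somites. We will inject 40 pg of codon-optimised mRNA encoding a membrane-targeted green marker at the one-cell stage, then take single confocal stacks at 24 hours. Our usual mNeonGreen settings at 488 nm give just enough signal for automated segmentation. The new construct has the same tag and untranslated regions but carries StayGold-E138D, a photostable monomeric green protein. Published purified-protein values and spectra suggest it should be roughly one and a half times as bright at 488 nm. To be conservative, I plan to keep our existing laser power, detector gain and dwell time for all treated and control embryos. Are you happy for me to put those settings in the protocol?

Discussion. Keeping the settings is conservative only if the new marker is at least as bright in the embryo, so let me see whether that follows. The purified-protein figure describes a molecule that has already folded and formed its chromophore. Your detector sees that value multiplied by the number of mature molecules on the membrane at 24 hours.

The matching dose, tag and untranslated regions remove several reasons for that number to differ. Excitation mismatch is already covered by a comparison at 488 nm, and a modest increase in brightness is unlikely to saturate a barely adequate image. Photostability offers little extra in a single stack, so I would not count it as a reserve.

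That leaves folding, maturation and turnover. I know mNeonGreen as a particularly fast-maturing protein, whereas I have no equivalent assurance for this monomerised StayGold as a membrane fusion in fish at about 28 °C. A day may be enough for maturation, but it will not rescue protein that misfolds or is degraded while the injected RNA disappears. If the yield of fluorescent protein is half as great, your expected 1.5 becomes 0.75, and you have no margin. The published values would look exactly the same in either case.

Would the experiment itself reveal the problem? It might not, because faint boundaries make software merge or distort cells while still returning plausible shapes. If treatment also lowers expression or delays development, those errors could look like a phenotype. Identical settings across groups would not distinguish that from a real change.

So I would not write those numbers in yet. I think dimmer membranes are a real risk, although I cannot say they are certain. Inject one clutch with each construct at 40 pg, include some treated StayGold embryos, and image at 24 hours, starting from the old settings. Compare segmentation with hand outlines in the dimmest, deepest somites you need. Increase power or dwell time if necessary, which this protein should tolerate well, and then lock those settings for every treated and control embryo.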